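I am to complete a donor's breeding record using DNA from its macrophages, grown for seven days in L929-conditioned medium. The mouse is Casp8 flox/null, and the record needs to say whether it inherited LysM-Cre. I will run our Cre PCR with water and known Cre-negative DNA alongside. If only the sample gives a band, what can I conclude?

Contaminated PCR reagents are the obvious worry, but both controls would be blank.

These cells will have multiplied under a possibly lethal deletion, and growth favours those that evade such costs. Heat-sensitive yeast mutants can similarly regain their missing protein, probably through selected compensating mutations. Here, one excision may kill early progenitors, leaving escapers. To mislead me, though, the survivors must differ in what I am scoring, and escapers inherit Cre just as deleted cells do.

If I needed deficient macrophages, I would use flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, without necroptosis rescue, and check deletion because labs' results are mixed. For this record, even a dish of pure escapers gives the right answer. I will run the usual PCR and, given that band, enter the donor as Cre-positive.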